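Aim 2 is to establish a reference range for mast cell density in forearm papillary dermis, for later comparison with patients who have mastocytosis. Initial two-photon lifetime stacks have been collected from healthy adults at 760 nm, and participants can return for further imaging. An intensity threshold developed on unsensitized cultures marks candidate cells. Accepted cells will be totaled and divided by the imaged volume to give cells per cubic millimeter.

Densities will be calculated only after we have checked detection of long-lifetime cells. Although brighter in unsensitized culture, they give only about 40% of the signal of short-lifetime cells in living dermis. A culture-derived threshold could therefore lower the reference range and make patients with more short-lifetime cells appear to have more cells overall.

1. We will review stacks for faint, granular cells about 10 µm across, particularly in collagen gaps near capillary loops.
2. We will compare binned counts at matched depths for cells with mean lifetimes above 1,000 ps and below 800 ps. The expected ratio comes from one instrument, so our own values will govern.
3. At constant, safe power, the dim group will determine both threshold and exposure, calculated as pilot time × required photons / pilot photons.
4. We will reimage a subset with longer exposure and a more permissive threshold. If the long-lifetime share increases, stacks taken with the earlier settings will be reacquired.

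Densities will refer to putative mast cells, because some other dermal cells have overlapping lifetimes.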